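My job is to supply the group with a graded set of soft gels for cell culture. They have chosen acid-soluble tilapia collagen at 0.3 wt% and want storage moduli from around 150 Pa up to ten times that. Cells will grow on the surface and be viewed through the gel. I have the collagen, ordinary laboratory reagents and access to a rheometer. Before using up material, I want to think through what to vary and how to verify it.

I need a single variable that moves stiffness predictably. EDC concentration can do that if I crosslink the dissolved collagen directly and tie NHS to it in the right proportion.

That proportion is my main decision. Borrowing an NHS:EDC molar ratio of 0.5 from conjugation work would cost me linearity. Using no NHS would leave me around 500 Pa at the top dose. A ratio of 0.1 offers both regularity and reach, so I will lock it there.

Next come the doses. Starting at a few millimolar would squander collagen, because even 10 mM gives something too flimsy to use. I want 22 mM at the bottom and 100 mM at the top. I need not hunt for a peak, since excess crosslinker brings a plateau and does not soften the gel.

My bench sequence will be as follows.

1. I keep the collagen in dilute HCl at pH 3 and put the neutralizing buffer away, since it promotes turbid fibrils.
2. I make up EDC/NHS in water with NaCl for final concentrations of 22/2.2, 50/5 and 100/10 mM, with equal salt and 0.3 wt% collagen after mixing.
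3. I ice both solutions, combine them, and give about 20 shakes.
4. I centrifuge at 1,000 rpm for a minute at 4 °C and put the tubes back on ice.
5. I immediately dispense 2 mL into each 35 mm dish for a night at 25 °C.
6. I do six PBS washes of 40 minutes apiece.
7. After 24 hours, I run parallel-plate frequency sweeps at 37 °C.

I will accept clear gels near 1.5 mm thick whose storage modulus stays above the loss modulus. Thinning or erratic readings would suggest too little crosslinker. For intermediate targets I will interpolate separately on each side of 50 mM, because the upper stretch is shallower. These doses have only one laboratory's collagen behind them, so my calibration takes precedence. Culture gels will get vitronectin before seeding.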